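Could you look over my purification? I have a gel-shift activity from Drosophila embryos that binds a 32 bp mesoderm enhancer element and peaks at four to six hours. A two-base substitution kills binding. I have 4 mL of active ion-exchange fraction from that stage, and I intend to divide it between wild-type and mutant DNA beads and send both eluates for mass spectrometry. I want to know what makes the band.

Add a second binding round with the beads swapped. In a single pass, sticky proteins can swamp your factor, and enough factor may cling to mutant beads for you to dismiss it.

Bring the fraction to gel-shift salt and titrate poly(dI-dC), starting near 15 µg/mL. Prepare two portions of each bead type with equal DNA loading. Give 2 mL to mutant beads and 2 mL to wild-type beads for an hour in the cold. **Then incubate the mutant-bead supernatant with fresh wild-type beads, and the wild-type-bead supernatant with fresh mutant beads.** The first round preclears both samples and strips the factor from your control.

This design has a short track record, so assay those supernatants. Activity should persist after mutant beads and mostly disappear after wild-type beads.

Wash the second beads identically, elute in steps up to 1 M KCl, and submit the active fraction with its matching control. Background will remain, so rank enriched proteins by spectra and distinct peptides. Test the leaders by gel shift, singly and together, and confirm by supershifting the native band.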